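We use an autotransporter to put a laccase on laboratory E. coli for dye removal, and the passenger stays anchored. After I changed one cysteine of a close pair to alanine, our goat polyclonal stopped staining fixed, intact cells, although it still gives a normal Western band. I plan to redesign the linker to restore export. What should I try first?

Shave the cells with proteinase K before redesigning anything, because export may be fine. A substitution can apparently refold a passenger enough to hide every epitope your serum sees on fixed cells. The blot stays normal because it presents denatured protein.

Incubate unfixed parent and mutant at 10^9 cells/mL with 20 µg/mL enzyme at 37°C, long enough to remove the parent passenger while sparing a protease-sensitive periplasmic control. Stop the reaction and blot treated and untreated samples with the goat serum. Loss of the mutant band shows exposure.

For confirmation, add triple FLAG near both passengers' C termini, away from the substitution. Verify unchanged expression and co-stain for tag and laccase, including untagged and export-defective controls in the same strain. Skip the supernatant, since your passenger is anchored.

Redesign for export only if the mutant lacks surface tag and resists shaving, yet is digested after permeabilization. Disagreement between tests leaves the question open. Evidence for hidden epitopes is limited, so let these tests decide your case.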